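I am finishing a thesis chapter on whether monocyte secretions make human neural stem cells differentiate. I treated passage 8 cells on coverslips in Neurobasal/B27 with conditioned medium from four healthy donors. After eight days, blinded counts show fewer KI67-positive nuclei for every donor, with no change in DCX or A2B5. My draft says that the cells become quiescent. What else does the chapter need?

It needs a repeat in KnockOut DMEM/F-12 with 2% B27 before you argue for quiescence. In Neurobasal/B27, these cells can slow their division without showing the differentiation that another base would allow. Agreement among donors cannot exclude this, because every donor was tested in the same base.

Use an early vial so that you stay below passage 10, as prolonged expansion can erase the A2B5 response. Plate both bases together and share each donor's conditioned batch between them. Treat for eight days at 5%, 12.5% and 25%, with matching amounts of medium incubated without monocytes. Give each base a known differentiation inducer too.

Analyse each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor), and look at whether the conditioning effect differs between bases.

Support for this medium effect is preliminary, so your line may differ. Flat markers in both bases, with working inducers, would support a lack of early differentiation. Until then, state the medium and passage and acknowledge possible masking.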